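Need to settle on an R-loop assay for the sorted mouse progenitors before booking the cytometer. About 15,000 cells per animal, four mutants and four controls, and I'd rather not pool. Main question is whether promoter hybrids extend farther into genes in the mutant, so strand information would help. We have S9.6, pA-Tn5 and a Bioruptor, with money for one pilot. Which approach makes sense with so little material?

I'd pilot low-input, strand-specific DRIP (ULI-ssDRIP-seq) with mung bean nuclease, which cuts R-loop junctions while largely sparing hybrids. Don't substitute S1, which can shift boundaries. Your roughly 90 ng per animal is too little for conventional DRIP but plausible here, though sorted cells may need optimisation. You'll need a single-stranded library kit.

Digest extracted DNA with 5 U in 100 µl for two hours at 37°C, phenol extract and shear to 250 bp in the Bioruptor. To limit losses, attach the first adapter before the S9.6 IP and extend on the beads.

Spend the pilot on spare control cells from the same sort gate, with duplicate 15,000-cell samples, matched RNase H-treated samples and IgG. Proceed only if peak edges reproduce and RNase H removes most of the signal. Sort into medium in low-bind tubes and minimise spins.

If the kit is unaffordable, S9.6 CUT&Tag uses what you have. Bind fresh, unfixed cells to concanavalin A beads, incubate overnight at 4°C with S9.6 at about 1:100, then add rabbit anti-mouse, which protein A binds well, and adapter-loaded pA-Tn5. Tagment for an hour at 37°C in 300 mM NaCl and start around 14 PCR cycles. Follow an R-loop version, since tagmented hybrids need gap filling, typically with Bst polymerase.

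Standard CUT&Tag isn't strand-specific, and Tn5 favours open promoters, which can distort apparent spread into genes. Compare downstream-to-promoter signal ratios per animal, ideally alongside ATAC-seq on a few thousand cells. Gene orientation suggests the strand but cannot exclude antisense hybrids.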